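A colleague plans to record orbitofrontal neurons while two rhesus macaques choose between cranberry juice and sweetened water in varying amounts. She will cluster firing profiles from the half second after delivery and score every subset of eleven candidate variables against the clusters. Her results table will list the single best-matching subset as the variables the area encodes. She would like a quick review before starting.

The single-row table needs changing. With these data, maximising the chance-corrected match, adjusted mutual information (AMI), yields about half as many variables as regression, and different ones, after excluding two-cluster peaks. The methods aren't directly comparable, and the true count is unknown.

Any claim depending on that count should first have both methods tested on realistic simulated responses with known variables. For this routine table, she should take a working count from prior evidence or regression, let AMI choose the variables, and list the best subset at every size alongside the peak.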